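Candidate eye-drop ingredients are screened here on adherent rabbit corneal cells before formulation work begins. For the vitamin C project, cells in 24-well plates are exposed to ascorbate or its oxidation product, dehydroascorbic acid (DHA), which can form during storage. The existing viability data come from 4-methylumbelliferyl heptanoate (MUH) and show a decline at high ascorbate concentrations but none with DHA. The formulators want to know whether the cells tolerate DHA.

The DHA result needs a second readout before sign-off. MUH measures a well's combined esterase activity, which represents cell number only if activity per cell is stable. Glioblastoma cultures exposed to DHA can give nearly normal fluorescence with as little as half the control protein. That evidence is limited and may not extend to corneal cells, so check as follows.

1. Seed separate plates for 24 and 48 hours, keeping controls within the linear ranges of MUH and the protein stain sulforhodamine B (SRB). Saturated signals hide differences.
2. Image parallel wells before dosing and at intervals afterward. These provide counts that depend on neither assay.
3. At each endpoint, wash with PBS and add 100 µg/mL MUH in medium lacking serum and phenol red, which can interfere. Incubate for up to an hour at 37 °C and read at 355 nm excitation and 460 nm emission.
4. Wash those wells twice with cold PBS straight away, then fix in 10% trichloroacetic acid at 4 °C for 30 minutes. This preserves the very cells that produced the fluorescence.
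5. Rinse four times with water and dry. Stain for 10–30 minutes with 0.4% SRB in 1% acetic acid, then rinse with 1% acetic acid so that only bound dye remains.
6. Dry again, release the dye with 10 mM Tris base, and subtract absorbance at 620 nm from that at 520 nm to correct for background.
7. Put both assays on one scale using 100 × (treated − blank)/(untreated − blank), and report them at every dose. Agreement for ascorbate does not validate the DHA readings.
8. Where SRB and counts drop without MUH, record DHA as active. Add a dead-cell stain before describing this as killing, because slower growth also leaves fewer cells. If MUH matches counts throughout, it can serve alone under these conditions.

Until then, tell the formulators that MUH detected no change but may miss an effect of DHA.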